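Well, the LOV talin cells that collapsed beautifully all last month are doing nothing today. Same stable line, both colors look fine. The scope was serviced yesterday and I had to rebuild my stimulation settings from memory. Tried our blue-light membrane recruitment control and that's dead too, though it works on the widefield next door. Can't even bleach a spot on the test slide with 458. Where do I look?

The 458 light probably isn't reaching the sample during stimulation. Try ordinary imaging of the test slide with that line.

- If it images, suspect the rebuilt settings. Check that 458 is selected in the bleach panel, which has its own power setting, that the region is assigned to stimulation, and that the event is enabled. Test at full power with slow scanning and 50 iterations.
- If it doesn't, check that the argon laser, if fitted, is on and out of standby, and that the dichroic suits 458. If 488 and 514 are also dead, suspect the laser, shutter or fiber coupling and call the engineer back.

Last month's image files may restore your settings through Reuse or Apply. Confirm with the recruitment control. Meanwhile, use 488 if it works, or the widefield.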